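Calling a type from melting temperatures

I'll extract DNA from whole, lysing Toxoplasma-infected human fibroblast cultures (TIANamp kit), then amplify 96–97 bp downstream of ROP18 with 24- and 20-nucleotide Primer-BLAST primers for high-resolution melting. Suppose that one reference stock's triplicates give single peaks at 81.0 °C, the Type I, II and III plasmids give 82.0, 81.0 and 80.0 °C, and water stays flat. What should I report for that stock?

Report the stock as Type II at the ROP18 downstream locus, with a melting temperature of 81.0 °C in all three replicates.

Its peak matches the Type II plasmid and lies a full degree from both alternatives. High-resolution melting typically reproduces to roughly 0.1–0.2 °C within a run, so that separation is ample. The flat water control gives no sign of reagent contamination or primer-dimer.

Whole cultures do yield human DNA along with parasite DNA, so could the peak be a host product? Both primers would have to find closely spaced, correctly oriented sites in the human genome, which is unlikely for 20- and 24-nucleotide primers designed with Primer-BLAST. That product would then have to melt at exactly the Type II temperature, while the real target, abundant in a lysing culture, produced no separate peak. Host amplification would be far more likely to show up as an extra peak or shoulder, and you have single peaks. The fibroblast DNA gives no reason to doubt the call.

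A suitable entry is: “Type II by high-resolution melting downstream of ROP18; single peak at 81.0 °C in triplicate; Type I, II and III standards at 82.0, 81.0 and 80.0 °C; no-template control negative.”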